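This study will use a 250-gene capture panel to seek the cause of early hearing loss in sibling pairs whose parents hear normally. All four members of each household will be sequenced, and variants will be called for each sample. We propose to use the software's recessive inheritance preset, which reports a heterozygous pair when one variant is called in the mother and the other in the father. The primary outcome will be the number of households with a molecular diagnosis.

The preset makes each compound-heterozygous diagnosis depend on two successful parental calls. When a parent carries an allele that the software does not list, the gene disappears from the output, although both children have correct calls for both variants. That household would be wrongly counted as undiagnosed.

The primary analysis will therefore start with the children. We will retain every panel gene in which both have the same two or more heterozygous variants at a population frequency under 1%, including splice-region variants. Parental origin will be added next, and a variant with no call in either parent will not disqualify its pair. We will inspect the parents' alignments at such positions, confirm segregation by Sanger sequencing, and assess suspected splicing defects in RNA.

Such omissions may or may not be common on this panel. In the first household sequenced, we will look for them by reviewing parental reads at all well-supported rare variants that the children share and neither parent's list contains. Regardless of the result, every household will receive the child-based search before its outcome is scored.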